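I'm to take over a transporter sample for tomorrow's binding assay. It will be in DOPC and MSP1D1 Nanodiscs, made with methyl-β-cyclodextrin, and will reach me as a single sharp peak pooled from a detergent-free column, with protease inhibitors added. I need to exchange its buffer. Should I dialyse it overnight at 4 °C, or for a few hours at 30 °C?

Proteolysis overnight would be most people's worry, but the inhibitors cover that. Cold, cyclodextrin and discs together do make me pause, since parts that must organise during a sudden change can fall behind when chilled. That is probably why DOPC, although fluid, assembles poorly when cyclodextrin captures detergent in the cold, and why that step gets 10–15 minutes at about 30 °C.

For that to happen, though, discs have to be forming. Mine will already be assembled and purified, with no detergent left to capture. Chilling is the normal treatment from this point, and hours of warmth would only put the transporter at risk. I'll dialyse overnight at 4 °C and keep the sample on ice until the assay.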